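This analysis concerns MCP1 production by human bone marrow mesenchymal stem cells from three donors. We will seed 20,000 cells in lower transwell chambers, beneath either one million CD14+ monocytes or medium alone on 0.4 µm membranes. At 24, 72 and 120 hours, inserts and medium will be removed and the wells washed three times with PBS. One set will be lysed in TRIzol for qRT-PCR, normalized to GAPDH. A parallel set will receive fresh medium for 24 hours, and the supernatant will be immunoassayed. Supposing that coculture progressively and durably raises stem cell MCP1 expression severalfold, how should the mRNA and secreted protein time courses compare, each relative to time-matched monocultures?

Washing a culture and collecting fresh medium works for firmly adherent cells that can be separated from other sources of the protein and that keep their phenotype during collection. Your stem cells fit well: they adhere strongly, the 0.4 µm membrane keeps monocytes and their cellular RNA in the insert, and you are supposing that induction is durable.

I did consider carryover, since monocytes make MCP1 and start at a fiftyfold excess. However, they leave with the insert. If each wash leaves roughly 5% of the liquid, three washes dilute soluble MCP1 about 8,000-fold before fresh medium is added. Even 100 ng/mL would fall to around 10 pg/mL, against the roughly hundreds to thousands of pg/mL that the stem cells are likely to secrete. Some chemokine could remain bound to matrix, but its release would have to rival a full day's secretion to distort the result, which is unlikely.

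The other consideration is that GAPDH-normalized mRNA approximates expression per cell, whereas the immunoassay measures output per well. A modest growth difference would shift the protein ratio proportionally, but erasing a severalfold induction would require severalfold fewer cells in coculture. Counting the cells after collection will let you correct for this.

The two time courses should therefore rise together relative to their matched monocultures, with the smallest increase at 24 hours, a larger one at 72 hours and a severalfold increase at 120 hours. The protein samples integrate secretion over 24–48, 72–96 and 120–144 hours, so their fold changes need not match the mRNA exactly. Because MCP1 is secreted promptly and the induction persists, they should show the same progressive increase, attributable to the stem cells.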